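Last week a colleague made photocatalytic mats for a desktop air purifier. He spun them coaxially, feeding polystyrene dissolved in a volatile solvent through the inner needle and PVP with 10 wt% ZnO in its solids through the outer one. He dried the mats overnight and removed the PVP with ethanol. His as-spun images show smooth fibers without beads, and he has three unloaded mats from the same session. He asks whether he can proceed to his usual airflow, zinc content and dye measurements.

He can proceed, and there is no reason to remake the mats.

Putting ZnO in a removable shell becomes a concern when the core is liquid silicone that still has to crosslink. In that case, the particles may disturb curing or encourage the layers to mix, although the mechanism is unsettled. Fibers that looked sound can then merge into a nearly impermeable sheet when their shell is washed off. The remedy for such a core is to cure and wash first, then graft the particles on under UV.

His inner feed, however, was a polystyrene solution. It hardens as the solvent evaporates, so there is no curing reaction to disturb, and ethanol does not dissolve the dried polymer. The fibers were already self-supporting when the PVP came off. Adding the oxide through the outer needle was a reasonable choice.

He should measure airflow on the washed mats and the three blanks at the same pressure drop. He should then determine retained zinc, since some will have left with the PVP, and compare dye loss with that of equally illuminated blanks.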